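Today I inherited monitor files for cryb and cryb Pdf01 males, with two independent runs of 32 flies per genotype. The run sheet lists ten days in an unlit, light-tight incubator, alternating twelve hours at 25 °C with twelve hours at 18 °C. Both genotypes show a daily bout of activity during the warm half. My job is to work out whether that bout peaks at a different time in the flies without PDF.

These genotypes make me pause. In constant light, flies missing both CRY and PDF change phase with brightness, enough to look late under dim lamps and early under bright ones. For that experiment I would want several intensities before naming a direction.

But these animals were recorded in the dark, with temperature supplying the cycle. No light was reaching their eyes, so an intensity series has nothing to resolve. I can analyze the files I have.

I will remove dead flies, find the days on which the daily profile has settled, and average those days for each animal. Then I will locate its peak relative to the start of warming, using the same rule in both genotypes to exclude the brief startle at each temperature step. I will take circular means, subtract control from mutant, and bootstrap flies for an interval, checking that the two runs agree.

I will report the result as earlier, later or not detectably different under this temperature cycle. My wording will concern activity, since temperature can also drive movement directly.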